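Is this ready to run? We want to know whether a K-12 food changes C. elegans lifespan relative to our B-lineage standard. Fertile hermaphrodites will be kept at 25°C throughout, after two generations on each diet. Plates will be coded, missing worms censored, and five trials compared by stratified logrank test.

I'd pause at the last step, which adds up differences from every stage of life. Contributions of opposite sign erase each other in a sum, however real each is. An antibody that binds both the singly and doubly phosphorylated forms of a protein has this problem: a drug turns one into the other, and the band barely changes.

Your two contributions are early and late deaths. At this temperature, B-lineage food tends to bring more deaths before about day 10, after which survival curves converge or cross. Logrank can then come out nonsignificant even with mean lifespans two days apart, and you would call the foods equivalent.

Amend the protocol now to make the early-weighted Wilcoxon test primary (`rho = 1` in R's `survdiff`), still stratified by trial. Report logrank too, without switching to whichever p-value is smaller. Add the age at 75% mortality and the Kaplan-Meier mean difference, and use that difference's confidence interval, never the logrank p-value, to say how large the effect could be.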